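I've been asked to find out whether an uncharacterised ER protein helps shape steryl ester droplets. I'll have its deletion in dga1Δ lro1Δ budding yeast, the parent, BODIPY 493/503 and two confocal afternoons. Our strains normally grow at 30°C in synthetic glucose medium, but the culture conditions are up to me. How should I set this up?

I may end up reporting "no role", and from cells that are barely using the pathway. Lost capacity goes unnoticed while what remains can meet demand. Mammalian cells depleted of the export protein SEC23A deliver modest amounts of cargo almost normally and falter with large amounts, probably because a related protein covers the lighter traffic.

My cargo is steryl ester. At 30°C this background makes only a few small droplets, and even seipin deletion looks mild, so I could discard a real assembly factor.

Reasoning wouldn't have given me the fix, but it's known that 37°C increases steryl esters and droplet number and brings out the seipin defect. Warming changes membranes too, and my gene may behave differently. I'll inoculate inositol-free glucose medium at OD600 0.1 and grow for 24 hours at 37°C, alongside 30°C cultures, with sei1Δ as a positive control. After checking viability, I'll compare size distributions. I'll believe a negative only if the warm parent gains droplets and sei1Δ is plainly abnormal.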